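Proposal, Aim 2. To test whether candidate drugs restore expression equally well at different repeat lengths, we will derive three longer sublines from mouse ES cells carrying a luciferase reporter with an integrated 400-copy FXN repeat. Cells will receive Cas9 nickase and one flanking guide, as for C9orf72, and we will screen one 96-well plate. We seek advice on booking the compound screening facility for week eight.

Review. The booking depends on a yield imported from another repeat. When a method relies on cells repairing damage in a particular way, success with one motif is a poor basis for a timetable with another.

Nicking does lengthen C9orf72 tracts, but at FXN it may produce no expansions at all, for reasons that are unknown. You could reach week eight with only the parental length to test, and extra plates might not help.

I would build the aim around an adjacent double-strand break. Electroporate two million cells with 120 pmol of wild-type Cas9 precomplexed with 230 pmol of a guide cutting about 15 bp from the tract. Most clones should keep their length, with around 3% gaining 100–240 repeats. Budget for 300 colonies, picked on day ten, and retain cut but unexpanded siblings, since cut-site indels could affect the reporter.

That rate is loosely established and results vary between labs, so check it on your first plate and revise the colony count. Book the facility once long reads confirm three expanded sublines.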